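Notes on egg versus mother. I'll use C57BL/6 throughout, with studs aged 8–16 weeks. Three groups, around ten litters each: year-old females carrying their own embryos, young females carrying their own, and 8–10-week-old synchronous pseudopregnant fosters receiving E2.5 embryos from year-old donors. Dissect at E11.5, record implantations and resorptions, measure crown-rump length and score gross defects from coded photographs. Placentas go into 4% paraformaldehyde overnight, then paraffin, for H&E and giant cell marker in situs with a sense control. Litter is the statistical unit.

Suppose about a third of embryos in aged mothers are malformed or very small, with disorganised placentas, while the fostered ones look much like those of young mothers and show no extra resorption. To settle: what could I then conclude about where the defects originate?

Transfer at E2.5 separates two contributions. The oocyte, fertilisation and first cleavages belong to the old female, while implantation, decidualisation and placental development take place in the young one. Defects already fixed in the egg should travel with the embryo, and those imposed later by the mother should be left behind.

Only the fostered group is flushed, handled and transferred, so could the procedure distort the comparison? Any damage would push towards more loss, smaller embryos and poorer placentas, making a rescue harder to see. To create this result, handling would have to cure defective embryos or selectively remove them. Embryos able to implant and reach E11.5 would generally look normal at E2.5, so I could hardly pick out the affected third, and the lack of extra resorption argues against their dying after implantation. Transfer can delay development slightly, but these embryos match those of young natural pregnancies. It does not change the reading.

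I could conclude that the excess malformation, growth restriction and placental disorganisation at E11.5 arise mainly from the aged maternal environment after E2.5, and that embryos from old eggs can develop largely normally to this stage in a young host. The uterus and its decidual response are the leading candidates, although the transfer replaces the mother's hormones and circulation too, so I will word the finding as an effect of the mother carrying the pregnancy.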